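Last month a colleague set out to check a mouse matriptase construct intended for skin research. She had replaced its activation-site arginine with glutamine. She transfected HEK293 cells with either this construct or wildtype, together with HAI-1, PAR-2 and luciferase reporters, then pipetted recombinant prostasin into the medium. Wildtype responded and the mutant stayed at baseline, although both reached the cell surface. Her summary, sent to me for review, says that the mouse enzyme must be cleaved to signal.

The prostasin came from a tube, so it had no membrane anchor. That form stimulates wildtype matriptase but can leave a functional, uncleavable zymogen silent. Neither her positive control nor her surface measurements would expose this. With active, anchored prostasin made by the same cells, zymogen-locked matriptase can signal about as well as wildtype.

She should repeat the experiment without added protein. Each well of a 24-well plate gets 100 ng each of full-length prostasin, matriptase, HAI-1 and PAR-2 plasmids, plus 50 ng of serum response element firefly reporter and 20 ng of Renilla. She should change the medium at 18 and 48 hours, serum-starve overnight, and read firefly/Renilla.

Wildtype, mutant, catalytically dead and no-matriptase wells each need testing with active prostasin, inactive prostasin and empty vector. Each ratio is then divided by the no-matriptase value for that prostasin condition.

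The evidence comes from one mutant, and anchorage is only the likely explanation, so she should compare both formats with her own constructs. Until then, the claim about cleavage should come out.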